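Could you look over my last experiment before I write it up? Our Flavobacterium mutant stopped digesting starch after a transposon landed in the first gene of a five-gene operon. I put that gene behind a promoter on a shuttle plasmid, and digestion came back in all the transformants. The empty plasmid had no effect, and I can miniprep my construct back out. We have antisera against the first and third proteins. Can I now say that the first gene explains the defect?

Start by blotting for the third protein in your rescued clones. Sample the very cultures you assay for digestion, and include wild type, mutant and empty-plasmid lanes.

Your transposon may have shut down the rest of the operon. A plasmid carrying only the first gene can reverse that, apparently by crossing into the matching chromosomal sequence. This can affect all transformants, even from separate experiments, and your empty plasmid has no such sequence. The mechanism is unconfirmed, and I cannot tell you how likely it is at your locus.

Next, examine the chromosome in those clones. Use primers outside the cloned segment to detect loss of the transposon, and a Southern blot or vector-to-chromosome PCR to detect integration. Your miniprep cannot exclude integration, because free and integrated copies can coexist.

If digestion returns while downstream expression stays off, you can say that the first gene suffices for rescue. If the third protein disappears in the mutant and reappears on rescue, claim only the operon for now. The first gene may still matter. To find out, delete it in frame without a marker, supply it from a distant site with minimal shared sequence, and repeat the blot and assay.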